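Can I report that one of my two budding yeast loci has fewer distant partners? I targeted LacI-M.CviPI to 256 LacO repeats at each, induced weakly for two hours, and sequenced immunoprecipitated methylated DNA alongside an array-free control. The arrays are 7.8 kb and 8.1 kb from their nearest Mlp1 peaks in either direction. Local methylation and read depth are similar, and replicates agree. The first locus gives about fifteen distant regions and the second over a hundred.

The enzyme records only DNA that comes within reach of the array, and that reach appears to shrink beside a nuclear pore anchor. This matters when an array lies within about 3 kb of an attachment site, where distant counts can drop several-fold or more while local methylation stays strong. Both of yours are about 8 kb from the nearest peak, so they are well matched and within the range used for broad discovery. You have no reason to move either.

Go ahead with the ordinary comparison. Count reads per nucleosome-depleted region, and keep gains over the control with log2 fold change above 0.7 and adjusted P below 0.05. Tally those more than 30 kb from the array or on another chromosome. If that is how you obtained your totals, report that the first locus has fewer detectable long-distance partners under these conditions, and give the anchor distance beside each count. As usual, confirm any pairs central to your argument by targeted 3C.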